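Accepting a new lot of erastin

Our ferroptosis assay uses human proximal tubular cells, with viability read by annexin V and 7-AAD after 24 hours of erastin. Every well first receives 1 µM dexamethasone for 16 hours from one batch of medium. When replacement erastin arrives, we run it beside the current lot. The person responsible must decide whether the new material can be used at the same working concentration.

A single endpoint can mislead when steroid-treated cells are compared with vehicle-treated cells. Dexamethasone can increase early erastin death and reduce later death, apparently because ferritin induction and lower labile iron come to outweigh glutathione loss. Here, both groups have identical steroid exposure and differ only in the lot of erastin. Those opposing actions do not separate the groups, so use the ordinary endpoint comparison.

1. Write down the acceptable potency range before starting. Base it on the assay's normal variation so that the result cannot influence the standard.

2. Prepare fresh stocks of both lots and make matching dilution series with equal final DMSO. This keeps stock age and solvent from masquerading as lot differences.

3. Seed from one suspension and distribute both series across the same plates. Density and plate position can both affect killing.

4. Include wells without erastin and wells with each lot plus ferrostatin-1. The former establish baseline viability, and the latter check that death has the expected dependence on lipid peroxidation.

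5. Harvest everything at 24 hours, pooling floating and attached cells, and count double-negative cells as viable. Discarding the medium would remove dead cells and inflate survival.

6. Fit a concentration-response curve for each lot and divide the new lot's EC50 by the current lot's EC50. Check that slopes and plateaus agree, because one potency ratio is meaningful only for curves of similar shape.

7. Repeat on at least three separate days and calculate a confidence interval from the log ratios. Wells on one plate do not capture variation between runs.

8. Accept the lot if the back-transformed interval falls inside the preset range. Otherwise, check weighing and solubility and repeat, since preparation errors can mimic altered potency.

Record the pretreatment and endpoint with the decision. This comparison needs no additional time course or iron measurements.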